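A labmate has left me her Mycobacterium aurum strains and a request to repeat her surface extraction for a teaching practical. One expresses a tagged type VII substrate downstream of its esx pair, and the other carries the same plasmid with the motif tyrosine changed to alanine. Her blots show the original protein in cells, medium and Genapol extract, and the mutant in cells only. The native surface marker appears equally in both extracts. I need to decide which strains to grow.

Can the mutant serve as my negative? Trouble comes when a motif change stops release but leaves the protein extractable, and someone has checked only the medium. With an untested construct like this, I would favor deleting the esx pair. Here, though, her blots already show that the mutant is made and stays out of a successful detergent extraction. That is the validation I need. I will grow the two existing strains, follow her protocol, and blot cells, medium, extract and pellet with the routine lysis and surface markers.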